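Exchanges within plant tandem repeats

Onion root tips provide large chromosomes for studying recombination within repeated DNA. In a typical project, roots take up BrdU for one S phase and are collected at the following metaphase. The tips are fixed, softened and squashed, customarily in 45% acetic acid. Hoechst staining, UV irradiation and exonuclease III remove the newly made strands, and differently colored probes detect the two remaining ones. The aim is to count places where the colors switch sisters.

The customary squash medium should be changed for this technique, known as CO-FISH. Its specificity depends on BrdU-containing DNA being the only substrate for digestion. A few minutes in 45% acetic acid can defeat that requirement, probably by breaking both old and new strands and giving the enzyme additional entry points. The resulting signal on the wrong chromatid may create apparent switches or mask true ones.

1. Prepare 13% acetic acid/4% formaldehyde by adding 250 µL of 16% formaldehyde and 130 µL of glacial acetic acid to 620 µL of water.
2. Fix for 4–5 minutes, and do not return to strong acid for squashing. Soften cell walls enzymatically, since hydrochloric acid maceration also damages DNA.
3. Carry roots grown without BrdU through all treatments, denaturing only the probes.
4. Score labeled roots only when this control is essentially free of signal.

The formulation derives from practical work on Drosophila testes, and its performance in roots must be checked. Where control signal persists, test lower acid concentrations and select one that gives both a blank control and legible chromosomes.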